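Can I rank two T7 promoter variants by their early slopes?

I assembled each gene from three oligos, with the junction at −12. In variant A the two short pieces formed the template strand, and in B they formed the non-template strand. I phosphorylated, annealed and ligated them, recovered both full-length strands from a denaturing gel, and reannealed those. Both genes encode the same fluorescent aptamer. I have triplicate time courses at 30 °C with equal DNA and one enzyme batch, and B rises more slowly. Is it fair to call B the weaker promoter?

Best answer: Yes, provided the difference exceeds your replicate scatter. The ordinary slope comparison is right for these genes.

A junction at −12 matters when it remains a nick, as in unligated assemblies or switches completed by an activating oligo. At 30 °C, a template-strand nick there behaves much like an intact promoter, while a non-template nick can roughly double response times. In that situation, B could look weak simply because of which strand was split.

However, you ligated the pieces and recovered full-length strands under denaturing conditions, which removes the unjoined fragments. Both promoters are continuous on both strands. A sealed junction is ordinary DNA backbone, so you have nothing to rebuild or correct for.

Go ahead as follows.

1. Subtract the background from each trace, using a no-DNA well containing dye if you have one, or the initial baseline otherwise.
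2. Choose an early window in which both variants rise linearly, after the plate has warmed and the aptamer signal has begun to appear. Stay clear of the plateau, since a saturated readout hides rate differences.
3. Fit a straight line to each replicate separately, and check that the residuals show no obvious curvature.
4. Calculate the mean slope and standard deviation for each variant.
5. Report relative activity as the mean slope of B divided by the mean slope of A. Base its confidence interval on the replicate slopes, because successive readings from one well are not independent.

Since the transcripts are identical, their folding and brightness should match, and you have already matched the DNA and enzyme. If the interval lies below one, report B as the weaker promoter under these conditions. State the temperature and the DNA and polymerase concentrations alongside the ratio.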